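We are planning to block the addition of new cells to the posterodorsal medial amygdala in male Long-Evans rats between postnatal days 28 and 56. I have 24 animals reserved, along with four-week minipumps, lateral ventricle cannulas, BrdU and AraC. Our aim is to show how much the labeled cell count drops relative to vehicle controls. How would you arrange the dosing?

Most people would load both drugs into the pump, but ventricular delivery appears to miss the medial amygdala, even over four weeks. Instead, inject both groups with BrdU daily, at 50–200 mg/kg intraperitoneally. AraC may still fall short, and the evidence is thin, so pilot it against vehicle. Calculate 1 − (mean AraC count ÷ mean vehicle count) in your target and the anteroventral periventricular nucleus. Continue if both decline, and check pumps and dose if neither does. If only the periventricular count declines, validate local infusion or change targets.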